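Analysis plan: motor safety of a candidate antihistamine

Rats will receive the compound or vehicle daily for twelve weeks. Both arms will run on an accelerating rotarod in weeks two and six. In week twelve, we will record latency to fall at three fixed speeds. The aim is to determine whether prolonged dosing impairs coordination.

The decisive comparison will use additional rats, randomised and dosed identically, whose first motor test falls in week twelve. Accelerating sessions count as training, and impaired rats may benefit more than controls from equal practice, concealing a deficit even at the fastest speed.

We will estimate the treatment difference separately in naive and experienced rats. A null in the latter will be reported as "no detectable difference after rotarod training; compensated impairment is not excluded." Because this concern rests on limited mouse evidence, we will also randomise which rats get the early sessions and estimate the treatment-by-experience interaction.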